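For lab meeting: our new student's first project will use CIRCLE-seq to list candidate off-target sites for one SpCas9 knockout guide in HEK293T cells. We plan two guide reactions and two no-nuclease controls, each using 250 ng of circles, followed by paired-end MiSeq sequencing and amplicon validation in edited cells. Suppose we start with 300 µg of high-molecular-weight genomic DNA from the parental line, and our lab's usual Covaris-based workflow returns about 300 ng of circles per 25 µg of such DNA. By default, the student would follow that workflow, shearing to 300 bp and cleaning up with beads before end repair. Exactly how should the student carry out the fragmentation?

Four reactions at 250 ng each require 1,000 ng of circles. At 300 ng per 25 µg, that means about 83 µg of genomic DNA. Four standard preparations should give 1,200 ng from 100 µg, leaving a 20% surplus of circles and 200 µg of DNA in reserve. The heavy losses of circularization are already included in that yield, so there is no need for a more economical fragmentation method.

The usual yield applies only if the material and handling match those behind it. The input is the same kind of high-molecular-weight DNA, so the established settings should transfer. Loading all 100 µg into one tube would change the concentration or volume on which those settings depend, but repeating the standard preparation avoids that. Acoustic shearing leaves ragged ends, which end repair addresses, while exonuclease treatment removes residual linear molecules and the no-nuclease controls reveal remaining background. Fragments of 300 bp suit both circularization and paired-end MiSeq reading. Switching to enzymatic fragmentation or adding a gel selection would make the known yield unreliable without solving an identified problem.

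The risk of running short or producing unsuitable fragments is low, and the reserve covers a beginner's failed preparation, so the default workflow stands. The student should take four 25 µg aliquots and shear each to an average of 300 bp, using the lab's usual buffer, tube type, fill volume, bath temperature and Covaris program. Each should then be cleaned up at the usual bead ratio, eluted in the usual volume and carried into end repair.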